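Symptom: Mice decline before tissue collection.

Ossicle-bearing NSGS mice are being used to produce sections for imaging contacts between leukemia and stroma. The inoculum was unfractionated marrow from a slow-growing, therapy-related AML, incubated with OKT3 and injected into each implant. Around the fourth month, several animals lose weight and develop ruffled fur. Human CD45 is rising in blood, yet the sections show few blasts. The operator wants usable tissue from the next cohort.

Suspect graft-versus-host disease. Local injection can let T cells survive OKT3 and overtake weak AML. Stain blood for human CD3 and CD33, and apply humane endpoints promptly.

For the next cohort, inject intravenously after 15–30 minutes with 1 µg OKT3 per million cells, omitting the wash. Blasts settle in ossicles similarly well this way, without irradiation. If imaging requires local placement, purify blasts first.

This remedy has limited support and may not work everywhere, as laboratories report differing results. Confirm it with monthly CD3 staining.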